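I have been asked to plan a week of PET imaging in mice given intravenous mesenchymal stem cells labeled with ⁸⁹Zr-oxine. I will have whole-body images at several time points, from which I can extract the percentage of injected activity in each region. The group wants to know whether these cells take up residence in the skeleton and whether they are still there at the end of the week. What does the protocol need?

If I simply scan, the knees and spine will light up within days whether or not cells live there. Zirconium gets out of the graft and collects in bone. It might come from dying cells or leaky living ones, but chelation helps in both cases.

So my main cohort gets intramuscular deferoxamine at 50 mg/kg, once half an hour before the cells and then three times a day through the last scan. That removes nearly all the spurious skeletal signal by about day three. A second cohort gets the same cells without chelator, so I can see how much the drug takes away.

Short exposure does not strip live cells, but nobody has established that for a week. I will therefore start with seven-day cultures, with and without drug, and measure viability and the activity in cells and medium. If either survival or retention suffers, I will try less exposure.

Intact dead cells can hold label too. I will count marrow and bone separately, and claim residence only where donor-specific qPCR backs up the chelated scans.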